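When several tests hinge on one thing, they can all be wrong for one reason. Take yeast growing beside a strain that secretes a killer protein. Clear zones, death stains and colony counts can all say that nothing has happened, while the cells are growing long. Each asks only about growth or survival.

Or take a fluorescent reporter that accidentally retains a scrap of the protein it replaces. An antibody chosen to verify it can bind that scrap, so the signals coincide even in the wrong cells. In neither case could the confirming test have exposed the fault.

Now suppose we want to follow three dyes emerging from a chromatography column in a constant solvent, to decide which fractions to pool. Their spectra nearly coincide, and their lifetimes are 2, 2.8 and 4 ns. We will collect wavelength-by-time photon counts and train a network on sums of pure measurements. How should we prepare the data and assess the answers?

It is tempting to test on further sums, but a test made from the training ingredients shares their omissions. Like that antibody, it hands back what we put in, and like the yeast assays, it leaves something unseen: real mixtures deviate slightly from sums. With one scale factor per matrix, our network would probably mistake those spectral deviations for composition. A minor dye could vanish, and we would pool impure fractions.

The analogy doesn't supply the remedy, which comes from limited experience with such dyes. Measure references in the column solvent and divide them by concentration. Sum them, and only then scale each channel's decay to unit height, so that the network must use decay shape. Remove dim channels with one mask, treat column fractions identically, and establish accuracy on hand-mixed standards containing about 10% of each dye in turn.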